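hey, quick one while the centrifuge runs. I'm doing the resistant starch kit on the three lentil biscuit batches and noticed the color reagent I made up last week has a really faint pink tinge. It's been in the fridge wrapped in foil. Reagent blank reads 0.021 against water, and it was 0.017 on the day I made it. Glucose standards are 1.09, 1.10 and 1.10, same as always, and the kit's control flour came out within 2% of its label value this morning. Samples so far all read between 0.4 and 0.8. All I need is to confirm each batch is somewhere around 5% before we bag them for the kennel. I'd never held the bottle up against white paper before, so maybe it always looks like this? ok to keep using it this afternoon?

Yes, keep using it. A faint pink tinge is normal as GOPOD reagent ages, and a blank moving from 0.017 to 0.021 is negligible against samples reading 0.4 to 0.8. Your unchanged standards and a control flour within 2% of its label show that it's working properly.

Read this afternoon's samples against the reagent blank as usual, and if each batch comes out around 5%, go ahead and bag them.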